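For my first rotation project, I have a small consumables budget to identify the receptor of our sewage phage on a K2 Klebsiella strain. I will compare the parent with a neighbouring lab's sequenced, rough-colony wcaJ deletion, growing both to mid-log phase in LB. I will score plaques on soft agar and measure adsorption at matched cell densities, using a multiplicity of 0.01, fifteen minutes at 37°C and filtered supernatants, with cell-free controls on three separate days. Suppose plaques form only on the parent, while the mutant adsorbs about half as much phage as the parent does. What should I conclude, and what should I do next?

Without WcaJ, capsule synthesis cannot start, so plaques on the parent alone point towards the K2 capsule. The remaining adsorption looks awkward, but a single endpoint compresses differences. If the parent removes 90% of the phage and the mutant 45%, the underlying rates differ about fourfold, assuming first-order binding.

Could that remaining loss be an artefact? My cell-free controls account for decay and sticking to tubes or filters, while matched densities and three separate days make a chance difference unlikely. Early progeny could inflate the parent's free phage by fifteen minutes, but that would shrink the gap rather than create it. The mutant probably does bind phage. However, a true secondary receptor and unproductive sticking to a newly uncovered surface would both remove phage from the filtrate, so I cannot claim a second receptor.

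Both readings assume that the deletion removed everything capsular, but has anyone measured that? Sequencing establishes the genotype, and rough colonies show only that bulk capsule is gone. The pathway would not predict any remainder, so this next point rests purely on a small amount of experimental evidence. Some rough K2 wcaJ mutants retain very large polysaccharide and go on slowly adsorbing phage without forming plaques. Its identity and role are unproven, and results differ between labs, so I need to check this mutant.

I will conclude that plaquing appears to need wcaJ and that adsorption is reduced, with residual capsular material not excluded. Next I will run polysaccharide extracts from equal cell numbers on an alcian blue gel, comparing the parent, this mutant and a different borrowed capsule mutant. I will also measure both mutants' adsorption at ten and sixty minutes. If binding accompanies large polymer, leftover polysaccharide is the leading candidate. Binding without detectable polymer would make another receptor worth testing.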